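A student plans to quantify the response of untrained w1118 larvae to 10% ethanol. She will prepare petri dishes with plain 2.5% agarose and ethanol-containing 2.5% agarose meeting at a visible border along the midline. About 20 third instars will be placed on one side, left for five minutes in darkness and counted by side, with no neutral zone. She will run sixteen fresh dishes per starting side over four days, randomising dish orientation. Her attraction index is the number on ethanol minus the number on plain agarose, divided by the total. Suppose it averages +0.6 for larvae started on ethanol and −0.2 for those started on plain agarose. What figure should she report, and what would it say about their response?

Let's start with what the count records, which is where larvae are after five minutes. That depends on both their starting point and their response to the substrate. If ethanol did nothing, we would expect equal and opposite indices, such as +0.4 and −0.4, averaging zero.

Could the seam create her result? A border that discourages crossing holds larvae on whichever side they started, so it also gives equal and opposite values. Here, 40% of those started on plain agarose end up on ethanol, while only 20% do the reverse. The seam is clearly passable, and it would need a consistent, roughly twofold directional bias across fresh dishes to explain that. With level halves of the same agarose concentration, we have little reason to expect one.

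Could ethanol simply immobilise them? We would need substantial impairment within a few minutes of surface contact, which is unlikely to dominate such a short assay, although endpoint counts cannot tell us whether larvae steer towards ethanol or linger on it.

We therefore weight the two starting sides equally: (+0.6 − 0.2)/2 = +0.2. Half their difference, 0.4, measures the tendency to remain on the starting side. She should report +0.2, with its uncertainty across dishes and both starting-side means. It indicates a modest preference for 10% ethanol, equivalent to a 60:40 split at five minutes. Because starting position still matters, she should describe it as a five-minute index, which may understate the eventual preference.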